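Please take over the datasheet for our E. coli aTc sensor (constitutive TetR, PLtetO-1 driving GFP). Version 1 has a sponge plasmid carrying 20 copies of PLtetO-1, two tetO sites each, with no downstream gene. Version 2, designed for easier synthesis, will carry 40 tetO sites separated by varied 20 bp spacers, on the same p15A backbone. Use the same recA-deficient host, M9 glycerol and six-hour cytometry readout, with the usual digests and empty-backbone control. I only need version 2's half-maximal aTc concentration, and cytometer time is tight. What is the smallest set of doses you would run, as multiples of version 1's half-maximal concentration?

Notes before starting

Both sponges carry forty operators on p15A, which tempts me to run a tight bracket around the old midpoint. That only works if they withdraw the same amount of TetR from the reporter. A stronger sponge leaves less spare repressor for aTc to inactivate, so it should lower the half-maximal dose.

Repeat loss would change capacity, but the recA-deficient host, varied spacers and digests cover that reasonably well. Decay of aTc and GFP maturation shouldn't separate the versions much either, given the same medium and six-hour readout.

What I can't dismiss is that version 1's operators sit inside working promoters. Having no downstream gene doesn't stop RNA polymerase from binding and initiating. As aTc lowers active TetR, polymerase competes for those twenty promoters, just in the range where the midpoint is set. Their transcription could also tie up polymerase or run into the origin and alter copy number. Version 2 removes all of this and spaces the operators more widely. Equal site counts therefore needn't mean equal sponges, and the empty backbone won't tell me the size of the difference.

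My guess is that bare operators hold TetR better, moving the midpoint down, although a copy-number change could push it either way. I can't calculate the shift from what I have. With a steep TetR response, three doses close to the old value could all land on a plateau. Nor can I borrow version 1's baseline and maximum, because leak and full output may both change.

I'll run six doses: zero, 0.1, 0.3, 1, 3 and 20 times version 1's half-maximal concentration. The ends establish version 2's own plateaus, and the middle four lean towards the likelier shift. I think this will probably capture the transition, though I'm less sure of its direction. If the whole rise falls between neighbouring doses, I'll add two within that gap before putting a number on the datasheet.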